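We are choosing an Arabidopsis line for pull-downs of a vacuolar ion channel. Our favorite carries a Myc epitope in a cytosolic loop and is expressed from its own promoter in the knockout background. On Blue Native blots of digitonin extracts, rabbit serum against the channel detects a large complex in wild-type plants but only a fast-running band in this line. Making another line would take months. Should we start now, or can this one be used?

Keep the line while you check it. Your serum may bind loose subunits well but bind the tagged complex poorly, so all you can say today is that the complex was not detected.

1. Verify that the protein reaches the vacuolar membrane and dissolves in digitonin.
2. Divide each extract between two native blots, one for serum and one for anti-Myc. Run wild type, the knockout and, if available, a working line tagged elsewhere. Try several dilutions and exposures, since native blots may need far more antibody than SDS blots.
3. Whatever the blots show, test rescue of the knockout phenotype and record vacuolar currents against both controls. Both antibodies can overlook a working channel.

A specific large band with either probe establishes some assembly, though its intensity cannot tell you how much. Activity without that band suggests a hidden, scarce or detergent-sensitive complex, or an active smaller form. Small forms alone plus defective function justify replacing the line. Before committing to pull-downs, also confirm that anti-Myc captures the intact complex.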